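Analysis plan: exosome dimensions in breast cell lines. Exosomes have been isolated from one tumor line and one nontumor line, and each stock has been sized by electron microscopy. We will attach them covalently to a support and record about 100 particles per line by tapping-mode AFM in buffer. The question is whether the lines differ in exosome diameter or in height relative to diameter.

Both stocks will be anchored on mica treated with 0.01% poly-L-lysine and then 0.2% glutaraldehyde. We will avoid EDC/NHS on carboxyl/methyl-coated gold because it tends to capture fewer exosomes, flatten them more and roughly halve their apparent size. Suspension diameter will be calculated as (D²H)^(1/3) from height H and tip-corrected diameter D, but this cannot compensate for rupture or selective capture. Because evidence on these surfaces is limited, each distribution must be checked against electron microscopy before the lines are compared. Sparse coverage with missing large particles will trigger remounting on another surface.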